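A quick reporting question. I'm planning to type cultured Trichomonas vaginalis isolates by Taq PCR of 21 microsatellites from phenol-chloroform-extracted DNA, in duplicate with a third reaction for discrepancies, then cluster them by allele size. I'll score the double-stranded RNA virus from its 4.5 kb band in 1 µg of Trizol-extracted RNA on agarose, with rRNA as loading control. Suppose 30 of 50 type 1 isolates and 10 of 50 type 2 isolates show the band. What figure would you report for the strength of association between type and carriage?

I have carriage of 60% against 20%, so I first want to know whether the gel could distort those proportions. A stained band needs roughly 1 to 5 ng, or 0.1 to 0.5% of the 1 µg loaded. A 4.5 kb duplex weighs about 5 × 10⁻¹⁸ g, so that means roughly 200 million to a billion copies. At several picograms of RNA per cell, the lane represents a few hundred thousand cells, putting the threshold around a thousand to several thousand copies per cell. An abundant persistent virus can reach that, although low-level infections could be missed. The hundreds of nanograms of rRNA run as smaller species and should not hide the band, and saturation of a strong band does not matter for a yes-or-no score.

How much would missed infections matter? If I detected only 80% of carriers in both types, true carriage would be 75% and 25%. The prevalence ratio would remain 3, and the odds ratio would rise from 6 to 9. To erase the association, I would have to miss two thirds of type 2 carriers while missing none in type 1. Nothing here suggests such a large difference.

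I also wonder about Taq stutter causing wrong allele sizes. With duplicates, a tie-breaking reaction and 21 loci, even a few percent residual error means less than one wrong locus per isolate on average. That should rarely change a type assignment, and random misassignment would weaken the association.

I would report an odds ratio of 6.0, from (30 × 40)/(20 × 10), with a 95% confidence interval of about 2.5 to 14.7, for gel-detectable virus in type 1 versus type 2. I would give the proportions alongside it, because carriage itself is three times as common (prevalence ratio 3.0, interval about 1.6 to 5.5).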